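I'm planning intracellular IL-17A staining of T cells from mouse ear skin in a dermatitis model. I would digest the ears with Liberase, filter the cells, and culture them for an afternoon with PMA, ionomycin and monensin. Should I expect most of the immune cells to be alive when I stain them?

Don't count on it until you have measured it. In mouse dura, stimulated suspensions have substantially worse immune cell viability than tissue stimulated whole and digested afterwards, probably owing to the order. Skin and Liberase may behave differently, so check that risk.

Run a few paired ears through both orders together, with unstimulated controls, and retain cells shed into the medium. Count with beads, since losing dead cells also raises percent viability. Stimulate before digesting if you recover more live T cells with no loss of IL-17A signal. Otherwise, keep your plan.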